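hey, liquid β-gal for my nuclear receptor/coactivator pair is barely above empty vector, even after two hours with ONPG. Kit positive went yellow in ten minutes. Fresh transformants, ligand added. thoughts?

My first bet is too little ligand reaching the receptor, since yeast take up some compounds poorly and pump others out. Use a fresh stock of a known full agonist, and have it present throughout overnight growth and the outgrowth to OD600 0.5 to 0.8. Try tenfold steps from 10 nM to 10 µM, with solvent matched at 0.1%.

Next is a poorly expressed fusion, so blot for both tags using spare cells from those cultures. If either is missing, check the reading frame, then try the ligand-binding domain with its hinge and an intact helix 12 against a coactivator fragment containing the LXXLL motifs. Putting the receptor on the AD side is also worth trying.

The interaction could also be real but weak. Kit positives are very strong, so yours shows that the assay works but says little about sensitivity. Use more cells and switch to CPRG or a luminescent substrate, ideally in Y187 if this is a Gal4 system.

To separate these in one run, include your receptor with a known partner, such as the SRC-1 or GRIP1 interaction domain, with and without ligand. If that responds, focus on your coactivator. If it doesn't, focus on the ligand or receptor. Should both proteins express and nothing respond, move to a mammalian two-hybrid, which avoids the yeast uptake problem.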